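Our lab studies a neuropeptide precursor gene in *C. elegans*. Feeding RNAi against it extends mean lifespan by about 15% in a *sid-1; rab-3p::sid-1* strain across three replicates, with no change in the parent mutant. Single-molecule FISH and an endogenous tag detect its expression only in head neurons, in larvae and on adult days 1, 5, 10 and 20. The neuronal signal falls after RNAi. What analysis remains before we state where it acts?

Most people would compare the survival curves and credit the neurons, and here that is right. That reading fails when the target is also expressed in the gut, because *rab-3* transgenes can become active there from roughly the fifth day of adulthood and allow intestinal knockdown. Your gene is confined to neurons even in old worms, so the gut has no transcript to lose.

Run log-rank tests against empty vector within each replicate, present the parent mutant too, and conclude that reducing this gene's expression in neurons extends lifespan.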